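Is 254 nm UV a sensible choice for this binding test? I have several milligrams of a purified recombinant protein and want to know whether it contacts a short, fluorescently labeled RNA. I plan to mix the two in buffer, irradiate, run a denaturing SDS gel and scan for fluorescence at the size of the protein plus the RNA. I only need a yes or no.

UV is the usual way to do this, and its weakness is that it links only a small fraction of the bound molecules. Low recovery matters when you are trying to discover RNA-binding proteins by phase separation from cells. In HEK293T captures of that kind, 0.1% formaldehyde for 10 minutes brings back much more protein, which makes it the better starting point there.

You, however, have milligrams of one purified protein and a label that you read directly in the gel. There is no interphase to recover it from, and a small crosslinked fraction is normally enough to see. Your question is also about direct contact, which is exactly what a UV crosslink reports. Formaldehyde would add protein–protein links that could complicate the bands.

Let the mixture bind, irradiate it uncovered on ice, and denature it before loading. Include lanes without irradiation, without protein and with excess unlabeled RNA as competitor. Look for a fluorescent band that needs both protein and light and fades with competitor. Go ahead with UV as you planned.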